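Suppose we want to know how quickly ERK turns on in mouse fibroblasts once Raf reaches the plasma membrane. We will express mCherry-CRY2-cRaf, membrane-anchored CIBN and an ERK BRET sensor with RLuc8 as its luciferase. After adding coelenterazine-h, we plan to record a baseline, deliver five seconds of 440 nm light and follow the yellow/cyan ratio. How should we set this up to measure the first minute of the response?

Begin with the color of that pulse. You chose 440 nm because CRY2 absorbs well there, but the light also falls on a running luciferase reaction. In HeLa cells with this kind of sensor, five seconds at 440 nm, roughly 1 to 2 mJ/cm², dims the cyan emission and pushes the ratio up without any CRY2. Luminescence is back within two minutes. So you get something that looks like ERK activation, right in the interval you care about.

The dimming comes from the luciferase reaction and requires neither the sensing domains nor the fluorescent proteins. It could be that coelenterazine-h absorbs the light and briefly changes the enzyme, but you would take the same three steps if that idea proved wrong.

First, move to 490 nm, with a filter that shuts out 440 nm. CRY2 still responds there, while in HeLa cells even five seconds at 180 µW/cm² disturbs neither cyan nor the ratio.

Second, start with a single 100 ms pulse at 55 µW/cm². Watch mCherry move to the membrane, which tells you that the switch works without relying on BRET.

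Third, since we are working in fibroblasts, test the pulse in fibroblasts. Take cells that have the sensor and lack CRY2, add substrate, and record cyan, yellow and their ratio from baseline until three minutes after the flash. If the ratio shifts, reduce the dose, repeat this control and check recruitment again.

Could you just use a short, faint flash at 440 nm? You might get away with it, but it would have to pass that same control. For our fibroblasts, we will use 490 nm and time ERK with a pulse that moves mCherry while leaving the control ratio flat.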